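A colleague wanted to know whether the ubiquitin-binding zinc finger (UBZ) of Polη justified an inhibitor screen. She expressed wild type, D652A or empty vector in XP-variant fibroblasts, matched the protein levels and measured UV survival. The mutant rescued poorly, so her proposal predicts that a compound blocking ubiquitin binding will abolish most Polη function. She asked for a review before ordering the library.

The prediction rests on one point mutant. UBZ point mutants can reach chromatin poorly and rescue worse than Polη lacking the domain, so blocking binding could achieve much less than she expects. Before ordering, she should test residues 1–511 with an added nuclear localization signal against full-length protein mutated in PIP2, the PCNA-binding box that this truncation loses. She should immunoblot chromatin fractions and disable all remaining PIP boxes in both proteins to expose redundancy. If D652A is depleted from chromatin and underperforms the truncation, her forecast should rest on the gap between the truncation and the PIP2 mutant.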